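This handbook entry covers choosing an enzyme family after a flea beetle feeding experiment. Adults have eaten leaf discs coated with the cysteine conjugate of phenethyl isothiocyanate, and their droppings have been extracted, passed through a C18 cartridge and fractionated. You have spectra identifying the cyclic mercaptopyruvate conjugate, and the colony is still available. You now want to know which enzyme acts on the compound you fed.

Most people would begin by cloning aminotransferases. However, this hydroxy product can arise spontaneously during purification from a 4-amino analogue that still holds the cysteine nitrogen, which transamination would have removed.

1. Analyze fresh, uncleaned extract by LC-MS beside a conjugate-free diet control, because cleanup depletes the analogue. Seek an earlier reversed-phase peak 0.984 Da below the product.
2. Repeat after each purification step, and reinject the amino fraction over time. A falling amino peak with a rising hydroxy peak reveals conversion.
3. Feed conjugate made from [¹³C₃,¹⁵N]cysteine, since carbon labels cannot follow nitrogen. Retention adds four daltons to the amino form, while the hydroxy form gains three. Their nominal masses then match, so separate them chromatographically.
4. If ¹⁵N stays, favor enzymes that oxidize amino groups, such as L-amino acid oxidases. Test tissue extracts for oxygen and keto acid dependence before cloning. Choose aminotransferases if fresh samples and short incubations lack the analogue and turnover needs a keto acid.

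The precedent covers only sulforaphane in one beetle species, with no enzyme identified. Both routes could coexist.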